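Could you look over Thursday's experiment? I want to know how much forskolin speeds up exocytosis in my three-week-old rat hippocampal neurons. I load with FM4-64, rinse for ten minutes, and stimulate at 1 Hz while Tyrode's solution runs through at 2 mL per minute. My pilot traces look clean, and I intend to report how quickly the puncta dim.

Add about 1 mM Captisol, a β-cyclodextrin that captures dye, to your rinse, and keep it flowing the whole time you stimulate. Tyrode's carries off only dissolved dye, while FM4-64 clings to membrane and can ride back inside after fusion. Losing just half the dye per fusion would roughly halve your apparent rate.

Not every lab sees this effect, so test your own cells. With Captisol present, repeat the run using the quicker-departing FM2-10. Matching rates suggest that each fusion empties a vesicle. If FM2-10 is faster, improve clearance before judging forskolin.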